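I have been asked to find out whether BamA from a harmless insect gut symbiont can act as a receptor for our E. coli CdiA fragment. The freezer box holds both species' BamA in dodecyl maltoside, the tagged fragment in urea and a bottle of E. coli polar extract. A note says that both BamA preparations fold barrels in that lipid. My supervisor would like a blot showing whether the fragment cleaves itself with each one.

CdiA cleavage depends on the bilayer as well as the receptor, apparently because the protein docks on BamA and then inserts under its own power. The folding note therefore tells me little about which lipid to use. In extract, even E. coli BamA should give no cleavage, and I would learn nothing about the symbiont.

I need a saturated PC of ten to fourteen carbons, and DMPC is the strongest option. Its thickness resembles the outer membrane's, though that explanation is unproven.

I will make three DMPC preparations, one with each BamA at about 600 lipids per protein and one empty. Reactions will get 1 µM freshly diluted fragment and 2.5 µM receptor, or matching empty vesicles, for four hours at a constant 25 °C. I will score cleaved signal over total tag signal.

Will thin membranes spoil the comparison? They should not, since I expect only a tenth or so cleaved without receptor and a large majority with E. coli BamA. That guidance comes from one pairing, so if the symbiont's protein looks inactive, I will check carbonate-resistant association and try other headgroups and chain lengths, each with its own blank.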